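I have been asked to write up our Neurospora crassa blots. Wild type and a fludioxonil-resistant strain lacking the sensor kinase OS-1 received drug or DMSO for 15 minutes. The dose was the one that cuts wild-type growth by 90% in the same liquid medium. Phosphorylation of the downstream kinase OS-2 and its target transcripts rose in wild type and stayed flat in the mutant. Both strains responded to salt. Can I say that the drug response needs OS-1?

What could make this comparison misleading? A resistant sensor mutant can still signal when the drug is far above the growth-inhibiting concentration, because excess drug may reach the pathway another way. Had we used a customary dose around a hundred times the IC90, I would want a titration before judging how much the sensor matters.

But our dose divided by the wild-type IC90 is 1, and that IC90 comes from the same medium. Wild type clearly responds, and the mutant has no residual response to explain. The ordinary reading holds, and I need no further doses.

I will normalize phosphorylated OS-2 to total OS-2 and the transcripts to their reference genes. Then I will compare each strain with its own DMSO control, showing untreated wild type alongside so that any shifted baseline is visible. The salt response belongs in the figure because it shows that the mutant's pathway still works.

My conclusion will be that OS-1 is required for activation by fludioxonil at the IC90 after 15 minutes in this medium.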